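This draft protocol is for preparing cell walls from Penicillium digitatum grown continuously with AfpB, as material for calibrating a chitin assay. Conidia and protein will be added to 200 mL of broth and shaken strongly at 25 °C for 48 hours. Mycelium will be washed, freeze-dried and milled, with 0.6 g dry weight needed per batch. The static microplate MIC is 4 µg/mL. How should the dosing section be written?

The draft supplies a potency from a small, still assay for a preparation that is grown quite differently. Inhibitory concentrations belong to the conditions in which they were measured, so no fixed fraction can be assumed safe after a change of format.

For AfpB the discrepancy is large and unexplained. Present from inoculation in well-shaken flasks, it can abolish growth near MIC/60 and leave only about 5% of the biomass near MIC/130. A conventional sub-MIC dose would probably leave nothing to mill. Briefly treating grown mycelium is no substitute, since you want walls built during exposure. I suggest this wording.

1. Set up pilot flasks with the production volume, broth, inoculum and shaking.
2. Add AfpB at inoculation in twofold steps from 250 ng/mL to about 4 ng/mL, leaving one flask untreated.
3. Harvest at 48 hours, dry and weigh. Extend the series if it fails to bracket partial growth.
4. Select a dose that inhibits reproducibly with a usable yield, expecting it to be well below 40 ng/mL.
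5. Divide 0.6 g by the dry yield per treated flask, and round up to get the number of flasks.
6. Include an untreated flask in each batch, and compare the biomass ratio with the pilot's.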